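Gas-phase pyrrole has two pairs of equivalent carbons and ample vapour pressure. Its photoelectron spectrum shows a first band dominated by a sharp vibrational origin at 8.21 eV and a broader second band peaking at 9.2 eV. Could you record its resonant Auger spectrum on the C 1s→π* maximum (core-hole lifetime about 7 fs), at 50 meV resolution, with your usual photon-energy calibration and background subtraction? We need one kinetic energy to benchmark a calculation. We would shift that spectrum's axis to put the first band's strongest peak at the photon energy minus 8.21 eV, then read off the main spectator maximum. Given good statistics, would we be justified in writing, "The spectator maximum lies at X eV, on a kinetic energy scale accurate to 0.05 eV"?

The proposed scale rests on assigning a binding energy of 8.21 eV to the strongest peak of the first band. Energy conservation holds on resonance, so the cation's vibrational ground state will lie at the photon energy minus 8.21 eV. The second band is about 1 eV away and should be distinguishable, and ample vapour pressure makes good statistics realistic.

What needs examining is whether the strongest peak will still be that origin. In direct photoemission, the origin dominates because the neutral molecule and cation have similar geometries. On resonance, the band also receives participator intensity through a core-excited state with an occupied antibonding orbital. Ring vibrations of 0.13 to 0.18 eV have periods of roughly 23 to 32 fs, so a 7 fs lifetime allows appreciable motion before decay. The origin could become weak while an excited vibrational level, or an unresolved cluster of levels, becomes the maximum. Overlapping excitations at the two carbon sites could further alter the envelope.

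Direct photoemission might preserve a visible origin, but nothing stated ensures that it dominates. Misassigning the peak by one ring quantum would shift the whole axis by about three times the claimed accuracy, and the result would look perfectly normal. Neither photon-energy calibration, routine background subtraction nor longer counting would expose the error.

The sentence would therefore not be justified by this procedure. I recommend recording a direct photoelectron spectrum a few eV below the resonance, back to back with the resonant spectrum and at the same analyser settings and gas pressure. Place its sharp origin at its own photon energy minus 8.21 eV, and transfer that correction to the resonant spectrum. Quote 0.05 eV only if the combined uncertainty from the photon energy, reference fit and analyser scale out to the spectator maximum supports it.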